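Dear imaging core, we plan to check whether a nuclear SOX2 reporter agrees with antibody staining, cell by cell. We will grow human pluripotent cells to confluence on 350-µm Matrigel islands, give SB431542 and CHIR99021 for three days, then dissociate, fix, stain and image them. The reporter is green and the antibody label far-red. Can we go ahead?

Dear colleague, bleed-through is the usual concern in such comparisons, but your two colours are well separated. I did pause over your relying wholly on markers, since these can look right while a process that needs more than cell identity goes wrong. Islands induced when full usually acquire a SOX2 centre and T edge, yet mostly grow into domes. Someone after central protrusions would be falsely reassured, and would need to induce while the islands were at least about half covered but still unfilled.

You may well get domes too. However, you are asking whether two labels agree within a cell, and drawing no conclusion about the colony that it came from. A patterned dome supplies cells with high and low SOX2, which is all you need. Please induce at confluence as planned, and bring us the stained cells.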